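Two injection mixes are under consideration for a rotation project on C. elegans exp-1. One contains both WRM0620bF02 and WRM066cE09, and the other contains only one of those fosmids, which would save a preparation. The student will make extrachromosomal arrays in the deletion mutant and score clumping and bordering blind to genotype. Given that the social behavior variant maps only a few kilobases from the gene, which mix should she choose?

She should choose both fosmids, and the reasoning starts with what each experiment detects.

Mapping follows sequence differences between strains. Any necessary sequence that the strains share is invisible to it. Rescue, however, requires the injected DNA to supply everything needed for adequate expression from an array. It follows that a nearby variant places no outer limit on the rescuing DNA, and that a failed clone cannot exclude the gene.

The choice must therefore rest on what works. At exp-1, the 70 kb pair restores both behaviors, while neither member does so effectively alone. Distant regulatory elements or reduced silencing might contribute, but adding a second clone also doubles the fosmid DNA and introduces other genes.

To isolate the effect of extra sequence, here or at another locus, one must compare single and paired clones at equal target gene dose, total DNA and marker, in at least three independent lines apiece. To obtain rescue, she should simply inject the two fosmids at 10 ng/µL each, plus Pelt-2::GFP at 4.5 ng/µL.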